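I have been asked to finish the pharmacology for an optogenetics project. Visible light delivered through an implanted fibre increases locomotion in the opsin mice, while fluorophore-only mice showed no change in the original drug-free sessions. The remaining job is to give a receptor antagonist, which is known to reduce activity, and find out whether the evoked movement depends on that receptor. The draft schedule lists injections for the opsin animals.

I need the fluorophore mice on that schedule too. Ignoring light while undrugged does not mean they will ignore it under the antagonist, and any such response could make a blocked effect look spared. The evidence for this is limited, so I will measure it here.

Both groups will get vehicle and drug with identical illumination. For each session, I will subtract baseline from light-on distance per minute. I will claim that the effect survives only if drugged opsin mice rise reliably more than drugged controls. Similar rises with a wide confidence interval leave dependence unresolved.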